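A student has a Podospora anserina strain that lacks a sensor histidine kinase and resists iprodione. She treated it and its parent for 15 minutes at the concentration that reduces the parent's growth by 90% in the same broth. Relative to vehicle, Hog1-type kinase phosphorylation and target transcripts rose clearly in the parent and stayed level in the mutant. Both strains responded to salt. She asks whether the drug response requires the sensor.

Write the treated signal as baseline plus input through the sensor plus input by other routes. Subtracting each strain's vehicle value removes its baseline, and deletion removes the sensor term. The mutant's increase therefore estimates the other routes.

Those routes can become substantial far above growth-inhibiting doses, hiding the sensor's importance. Here, dose divided by the 90% inhibitory concentration equals one, so there is no such excess, and the ordinary comparison applies. The mutant shows no increase, although salt proves its pathway works. She can conclude that the response requires the sensor at this dose.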